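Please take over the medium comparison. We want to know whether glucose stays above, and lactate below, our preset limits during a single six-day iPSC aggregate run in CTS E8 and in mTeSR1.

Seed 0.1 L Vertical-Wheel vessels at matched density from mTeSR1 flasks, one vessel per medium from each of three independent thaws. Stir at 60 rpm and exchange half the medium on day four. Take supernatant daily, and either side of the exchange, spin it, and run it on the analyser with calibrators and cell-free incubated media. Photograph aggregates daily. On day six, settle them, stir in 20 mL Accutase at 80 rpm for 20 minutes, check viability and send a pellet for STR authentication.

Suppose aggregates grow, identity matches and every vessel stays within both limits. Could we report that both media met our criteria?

Glucose enters these vessels with the medium and lactate accumulates as the cells use it, so I first ask whether a breach could fall between samples. The worst moments should be just before the day-four exchange and at the end of day six. The exchange could erase evidence of an excursion, but sampling on both sides captures it, and daily sampling covers the endpoint. Strongly glycolytic iPSCs are unlikely to consume enough lactate to hide an intervening peak.

Once a sample is drawn, suspended cells could keep converting glucose to lactate. Spinning removes them, and a short delay would tend to make the result look worse, so it would not explain a false pass. Evaporation could raise both concentrations, and the two formulations could read differently on the analyser, but calibrators and cell-free incubated media should reveal important effects of either kind.

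Some lactate remains inside the aggregates, whose centres may also see less glucose than the surrounding liquid. That would matter for a claim about conditions within the tissue, whereas these limits concern the medium. A failing culture could also pass simply by consuming little, but matched seeding, visible growth and the viability check argue against that.

I then consider the starting flasks. Cells moved from mTeSR1 into CTS E8 may need to adapt, which could confuse a ranking of the media or a claim about long-term culture. The question is only whether each stays within limits during this one run, and carried-over medium should be small against 100 mL. Stirring in Accutase might damage cells or leave clumps, distorting a yield or a per-cell rate. It happens after the supernatant is collected, though, and neither concentration depends on cell recovery.

I would go ahead as planned and, given those results, report that both media met the glucose and lactate criteria over this six-day run in three independent thaws. I am confident that the risk of a concealed breach is low.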